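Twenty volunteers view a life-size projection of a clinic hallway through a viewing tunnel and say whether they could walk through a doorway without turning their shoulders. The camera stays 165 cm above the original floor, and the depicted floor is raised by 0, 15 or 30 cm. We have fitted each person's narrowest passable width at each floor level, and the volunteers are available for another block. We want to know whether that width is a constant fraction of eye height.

Start with how a judgment arises. On a vertical screen at distance d, a doorway of width W at simulated distance D spans w = Wd/D. Suppose the observer compares this with h, the screen distance from the doorway base up to their perceived eye level. Then w/h = W/H, where H = hD/d. A fixed criterion therefore makes critical width A proportional to H.

H equals camera height minus floor rise only if perceived eye level lies at the vanishing point. In pictures it can lie well above or below, so no fixed correction works. It can also follow a raised floor, cancelling roughly a quarter to a half of the rise. The geometric denominator then shrinks too much, and even perfect scaling yields a climbing ratio. H must therefore be measured.

1. After the passability trials, show every scene with the same posture and viewing geometry, fixing the doorway at 90 cm.
2. Have each person move a thin horizontal line to their perceived eye level.
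3. Average six to ten settings per condition, half starting from the top and half from the bottom. Randomize scenes, and include a blank screen to detect unrelated biases.
4. Measure h from that condition's doorway base and calculate H = hD/d. Separately record the offset from the vanishing point, since eye level can rise while H falls.
5. Calculate each person's A/H and A/(165 − rise), using centimetres throughout.
6. Compare both ratios across floors within participants, with confidence intervals. Divide the proportional change in A by the proportional change in each eye height. Full scaling gives one.

Report both ratios, because the evidence for subjective scaling is thin and these comparisons are your test of it. Any remaining drift may reflect other size cues, such as floor texture.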